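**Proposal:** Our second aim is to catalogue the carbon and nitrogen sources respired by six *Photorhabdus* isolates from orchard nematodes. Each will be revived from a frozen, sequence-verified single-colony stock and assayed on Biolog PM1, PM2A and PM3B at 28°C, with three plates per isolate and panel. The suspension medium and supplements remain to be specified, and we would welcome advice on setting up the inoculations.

**Review:** Mixed cultures are the obvious concern with field isolates, but your verified single-colony stocks address that.

The unspecified item is the one condition common to all your measurements. An assay that varies one nutrient can reveal its use only if everything else permits activity. Where the surrounding medium is inhibitory or incomplete, the resulting list of inabilities partly describes the medium.

Left open, this choice will probably default to IF-0a. That fluid is reported to inhibit growth and respiration in *Photorhabdus*, and the strains concerned also failed to use inorganic nitrogen. No mechanism is known, and the effects may not extend to every strain. If your isolates behave similarly, the catalogue will understate their abilities.

Please specify ammonium-free modified M9 salts, pH 6.8, with 1× Dye Mix A. Supplement this with 0.05% Casamino Acids for PM1 and PM2A, and with only 20 mM D-mannose for PM3B. Bring 48-hour LB agar colonies to 85% transmittance in the appropriate mix, dilute a further hundredfold, and load 100 µL per well.

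Also budget for a pilot on each isolate, comparing M9 with IF-0a at identical dye and cell concentrations. Supply both mannose and Casamino Acids in both fluids, so that weaker color in IF-0a would point to the fluid itself rather than to a missing nutrient.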